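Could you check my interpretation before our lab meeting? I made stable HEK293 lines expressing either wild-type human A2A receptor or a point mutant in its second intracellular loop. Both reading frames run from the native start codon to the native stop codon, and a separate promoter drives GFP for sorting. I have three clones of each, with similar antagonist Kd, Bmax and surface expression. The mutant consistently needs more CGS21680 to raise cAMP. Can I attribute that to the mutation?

Yes, that is the right reading. Lost agonist potency with intact antagonist binding would make me question the construct if a bulky purification cassette were fused to the receptor's tail. A protein G and streptavidin-binding peptide cassette in that position can produce this pattern by itself. Your receptors end at their own stop codons, however, and GFP is made as a separate protein, so there is no fusion to blame and nothing to reclone.

Go ahead with the standard analysis. Fit a full concentration-response curve for each clone, and average its log EC50 over repeat experiments. Subtract the wild-type mean from the mutant mean, treating clones as the replicates. Raise ten to that difference to obtain the fold shift, and transform the confidence limits in the same way. Show the maximum responses and expression measurements beside it, since similar surface expression argues against a shortage of receptors.

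You can report that the mutation reduces agonist potency. Weaker Gs coupling is plausible, but separating it from altered agonist affinity would take further measurements.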